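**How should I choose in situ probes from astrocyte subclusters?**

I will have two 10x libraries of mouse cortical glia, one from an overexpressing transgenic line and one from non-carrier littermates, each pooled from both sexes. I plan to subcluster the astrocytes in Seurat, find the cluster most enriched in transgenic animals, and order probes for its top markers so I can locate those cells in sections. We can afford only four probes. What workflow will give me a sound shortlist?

**Best answer**

Your probes will only be as good as the clusters, so take Cmss1 and Cdk8 out of the variable features first. In mouse cortical glia, they can be higher throughout one library, enough to clear a twofold threshold. They escape the usual exclusions and can remain shifted after ambient RNA correction. You could spend half your budget on markers of a cluster that mainly reflects library. The shift might be technical, or real expression tied to particular mice or genotype. The list below is workable either way, though it has not been shown to outperform alternatives.

1. Build `exclude` from your mitochondrial, ribosomal, sex and dissociation genes. Add the overexpressed gene and its pseudogenes, and verify the symbols in your annotation.

2. Run `SCTransform` on the astrocytes, then the following code. Gm42418 and Malat1 are noncoding RNAs that can also contribute unwanted variation. No counts are deleted.

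```r
exclude <- c(exclude, "Cmss1", "Cdk8", "Gm42418", "Malat1")
VariableFeatures(astro) <- setdiff(VariableFeatures(astro), exclude)
astro <- RunPCA(astro)
```

3. Cluster and color the cells by library. If the libraries still separate, screen for genes shifted the same way in all major cell types, initially at an absolute log2 fold change above 1. Try excluding unrelated strays, but spare a coherent program such as an interferon response, which could be real.

4. Inspect any small, stressed cluster, assigning sex from Xist and Y-linked counts. If it comes from one sex in one library, removing it and disclosing that is reasonable. Dropping every cell with unclear sex can lose roughly a third of your cells, albeit generally poor ones.

5. Find markers for the resulting clusters. Cmss1 and Cdk8 may still appear because their counts remain.

Your two libraries cannot distinguish genotype from animals and preparation. Choose your four candidates from the other markers, and make no genotype claim for these two genes without replicate libraries.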